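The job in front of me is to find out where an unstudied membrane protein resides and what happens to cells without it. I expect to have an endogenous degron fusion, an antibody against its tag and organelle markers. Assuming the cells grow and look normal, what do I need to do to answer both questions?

I can't read correct targeting from healthy cells. A degron fusion can look misplaced without affecting growth, as one putative Toxoplasma transporter does where small tags are tolerated. Neither the reason nor the prevalence is known, so my protein needs checking.

I'll create a small-epitope knock-in and view both lines untreated, stage for stage, with a destination marker and a long exposure. Any disagreement means my working location follows the small tag. I'll still deplete through the degron, once a degron-free copy rescues the phenotype and an unrelated knockdown reproduces it.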